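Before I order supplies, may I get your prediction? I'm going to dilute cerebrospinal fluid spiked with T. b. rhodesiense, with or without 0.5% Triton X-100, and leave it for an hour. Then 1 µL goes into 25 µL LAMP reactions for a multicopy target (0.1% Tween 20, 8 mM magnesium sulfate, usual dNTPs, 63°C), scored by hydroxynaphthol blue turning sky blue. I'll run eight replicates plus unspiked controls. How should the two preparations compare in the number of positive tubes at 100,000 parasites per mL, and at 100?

Your 1 µL sample averages 100 parasites at the higher concentration and 0.1 at the lower. Intact parasites arrive whole or not at all, so only about 10% of the low-concentration tubes receive one. Triton disperses the DNA before sampling, and a tenth of a genome still supplies tens of copies of a target repeated hundreds of times.

If this failed with clean unspiked controls, one unseen cause could be Triton masking the colour change. However, it ends up at only 0.02%, alongside five times as much nonionic Tween. It doesn't appreciably bind magnesium, whose depletion drives the change, so interference is unlikely. Those controls would also miss free DNA from parasites dying in the untreated fluid. That could narrow the gap, but should be modest with freshly washed, unfrozen parasites held for an hour.

At 100,000 per mL, expect eight of eight positive in both preparations. At 100 per mL, expect roughly one of eight without Triton (usually zero to two), and most or all eight with it. Treat enough fluid to contain plenty of parasites, say 0.5 to 1 mL, and mix well before sampling.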